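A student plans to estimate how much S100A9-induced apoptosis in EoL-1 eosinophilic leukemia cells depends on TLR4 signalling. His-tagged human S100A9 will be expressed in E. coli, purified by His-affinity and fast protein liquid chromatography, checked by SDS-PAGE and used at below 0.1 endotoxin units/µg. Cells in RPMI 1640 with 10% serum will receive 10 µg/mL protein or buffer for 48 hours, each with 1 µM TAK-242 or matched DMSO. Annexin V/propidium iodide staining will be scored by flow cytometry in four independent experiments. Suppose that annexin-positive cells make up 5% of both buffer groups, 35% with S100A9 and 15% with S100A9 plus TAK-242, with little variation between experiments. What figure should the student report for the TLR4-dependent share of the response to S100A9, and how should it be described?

The straightforward estimate is about two-thirds. S100A9 raises annexin-positive cells from 5% to 35%, an increase of 30 percentage points. With TAK-242, it raises them from 5% to 15%, an increase of 10 points. The inhibitor therefore removes (30 − 10)/30, or 67%, of the induced response. The identical buffer values show that TAK-242 alone does not alter background death.

Because the protein comes from E. coli, it is reasonable to ask whether residual lipopolysaccharide is the real TLR4 agonist, since TAK-242 would block that too. At 10 µg/mL protein and below 0.1 endotoxin units/µg, the cultures receive less than 1 unit/mL, or roughly 0.1 ng/mL at most. That can elicit cytokines from very sensitive cells such as primary monocytes. To explain this result, though, it would have to drive an extra fifth of a leukemia cell population into apoptosis. Lipopolysaccharide is generally a poor trigger of apoptosis on its own, even at far higher concentrations, and EoL-1 is not a line noted for exceptional sensitivity to it. Trace endotoxin is therefore a very unlikely explanation for an effect this large.

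The student should calculate the fraction separately for each of the four experiments and give the mean with its standard deviation or confidence interval. It should be described as the share sensitive to TLR4 inhibition at this dose and time. The remaining third could reflect another pathway or incomplete inhibition, so it should not be labelled TLR4-independent.

The estimate stands, and a suitable statement is: "TAK-242 at 1 µM reduced the S100A9-induced increase in annexin-positive EoL-1 cells by approximately 67% at 48 hours, indicating that about two-thirds of the response depends on TLR4 signalling under these conditions."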